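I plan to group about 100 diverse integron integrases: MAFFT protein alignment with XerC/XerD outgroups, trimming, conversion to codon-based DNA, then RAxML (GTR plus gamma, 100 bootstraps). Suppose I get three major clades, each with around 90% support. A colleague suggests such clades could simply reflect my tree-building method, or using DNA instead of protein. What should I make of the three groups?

Three clades with around 90% support suggest three real integrase lineages. Bootstraps cannot detect systematic error, however, and in DNA the main risk is saturated third codon positions drawing together sequences of similar GC content. To invent whole clades, that bias would have to overwhelm the slower first and second positions, which carry much the same signal as the protein. Your alignment is protein-guided, and the gamma model reduces the influence of fast sites, so misplacing a few divergent sequences is much likelier. Other sound methods also usually recover splits this well supported. I would accept the three groups and expect a protein tree to recover essentially the same ones.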